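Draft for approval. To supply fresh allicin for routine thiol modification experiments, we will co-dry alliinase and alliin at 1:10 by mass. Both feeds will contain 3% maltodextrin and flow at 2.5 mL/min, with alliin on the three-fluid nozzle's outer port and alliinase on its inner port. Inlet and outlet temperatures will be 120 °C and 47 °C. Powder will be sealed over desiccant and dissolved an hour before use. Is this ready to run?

Comments. The draft excludes water during storage, but the reactants also touch during the last second of their time in solution. Drying is uneven: the outside of a drop is immobilised while its heart remains fluid. Small substrates probably diffuse into that fluid, so a catalyst located there can convert them ahead of time.

The inner port puts alliinase in that region, within reach of incoming alliin. Expect a yield more than 20% below that of the opposite connection. Users dosing by powder weight would get less thiol modification than intended, and adding enzyme afterward would not restore it. Damage to alliinase is the lesser risk with this carrier and these temperatures, so make one change and verify it before release.

1. Move alliin to the inner port and alliinase to the outer, and label both lines.
2. Retain the stated concentrations, flows and temperatures.
3. Dry each ingredient separately as well, and blend them to the same loadings.
4. Dissolve both preparations, allow an hour, and assay allicin. Release the batch when it matches the blend, with its measured yield on the label.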